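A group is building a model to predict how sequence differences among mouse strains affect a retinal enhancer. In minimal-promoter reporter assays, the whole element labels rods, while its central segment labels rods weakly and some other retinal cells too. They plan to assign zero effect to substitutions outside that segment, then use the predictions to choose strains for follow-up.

Reporter output arises jointly from the core, its neighbors, and their spacing. Write it as E(left, core, right). Trimming establishes E(absent, core, absent) > 0. The model assumes E(mutated, core, mutated) = E(native, core, native), which does not follow. The mutated construct could be silent, and the altered pattern already shows that context matters.

Before excluding strains, measure deletions and equal-length substitutions of each flank and both, scoring rods and other cells separately against the intact element. Confirm silence with another replacement. How often these tests disagree is unknown, so assay the actual strain variants too.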